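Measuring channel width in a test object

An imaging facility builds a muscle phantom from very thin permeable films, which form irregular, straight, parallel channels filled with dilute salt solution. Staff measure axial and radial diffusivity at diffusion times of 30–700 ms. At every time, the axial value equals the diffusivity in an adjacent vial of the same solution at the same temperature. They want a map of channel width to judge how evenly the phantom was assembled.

Fit the random permeable barrier model with free diffusivity, D0, fixed to the measured axial diffusivity.

This customary choice causes trouble when the axial value exceeds the D0 governing motion across the fibers. That appears to happen in living muscle, where it makes diameters too small and calls for calibration against regional radial fits. Here, however, the vial measures the unobstructed liquid directly, and the axial value agrees with it. The same liquid fills the channels, so no correction is needed. Reducing D0 would exaggerate their width.

With D0 fixed, fit the phantom's average radial curve to choose a range for the membrane time scale τ. Match each voxel to 100 random dictionaries of 1,000 curves, using that range, membrane density ζ of 0.1–3, and independent noise like that of the scan. Take the median of the best matches and calculate width as a = 2√(D0·τ)/ζ.

As with any such map, check that τ does not accumulate at its limits, and compare the widths with those produced by random parameters.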